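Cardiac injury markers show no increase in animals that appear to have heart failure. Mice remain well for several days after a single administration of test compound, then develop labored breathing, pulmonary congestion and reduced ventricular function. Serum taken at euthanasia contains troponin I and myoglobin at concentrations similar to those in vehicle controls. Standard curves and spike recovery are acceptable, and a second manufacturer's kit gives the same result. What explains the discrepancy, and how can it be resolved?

Most likely, the samples were taken after the markers had cleared. Troponin I and myoglobin reflect recent cell damage and have short half-lives in mice. A single dose can injure myocytes within the first day, while mice look well, with heart failure emerging days later when both markers are back to baseline. Good recovery and agreement between kits make assay failure unlikely.

The next possibility is dysfunction without much cell death, such as mitochondrial toxicity or impaired calcium handling, which may release little troponin at any time.

To distinguish these, repeat the dosing and measure troponin at about 24 and 48 hours, adding 6 to 8 hours if possible. Whether it is still raised at 48 hours varies between laboratories and compounds, so check your model with a fuller time course, from 2 hours to the onset of signs, if numbers allow. Use staggered groups of five or six with time-matched vehicle controls, plus an isoproterenol positive control bled at 2 to 4 hours. Avoid cardiac puncture, which can falsely raise troponin. Save frozen and glutaraldehyde-fixed ventricle at necropsy.

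Meanwhile, examine the hearts you already have at several levels with H&E and trichrome. Myocyte loss, macrophage infiltration or early fibrosis indicates a missed release. Intact or vacuolated myocytes do not exclude one, because the damage may need electron microscopy to be seen. Leftover serum can be tested with a mouse NT-proBNP assay, which reflects wall stress and should rise in either case.

If troponin stays flat at the times sampled and histology is clean, move to serial echocardiography, ECG and mitochondrial studies.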